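Read hastily, a pale well in a competitive vaccine assay means plenty of antigen. Yet the preservative thimerosal also lowers the signal, possibly by damaging the detection reagents, so comparison with a preservative-free standard can overstate potency.

A negative parasite PCR on cat faeces can mislead too. Inhibitors follow the DNA through magnetic-bead extraction and conceal infections, unless something such as a solvent wash reduces them. In both assays, material arriving with the sample weakens the signal.

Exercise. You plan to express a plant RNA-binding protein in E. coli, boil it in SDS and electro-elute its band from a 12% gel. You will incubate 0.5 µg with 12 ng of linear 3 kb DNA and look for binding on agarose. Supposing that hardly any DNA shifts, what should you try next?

Solution. This sample also comes from a complex mixture, and whatever accompanies it can suppress the test. Bacterial RNA corresponds to the preservative and the faecal inhibitors. It can survive boiling, electrophoresis and elution, and probably occupies the binding surface, making a DNA binder look inactive.

A reference containing the same impurity would leave binding hidden, so try removal. Start with 0.5 units of RNase A and 20 of T1 per 500 ng protein, for 30 minutes at 37°C. Confirm that the protein is soluble and RNA-free, then titrate it beside mock-treated protein, including DNA with RNase alone. If RNA persists or protein precipitates, try anion exchange or on-column urea washes with refolding.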